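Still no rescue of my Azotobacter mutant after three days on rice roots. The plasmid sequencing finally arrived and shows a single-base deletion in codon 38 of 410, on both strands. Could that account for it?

Yes, almost certainly. A single-base deletion at codon 38 shifts the reading frame for about 90% of the protein and probably introduces an early stop. Seeing it on both strands makes a sequencing error unlikely, so you haven't really tested rescue yet.

1. Check the reads at that position. Clean Sanger peaks settle it, but a nanopore deletion within a run of identical bases needs Sanger confirmation.
2. Sequence two or three other colonies from the original cloning, since you may already have a correct one. If all share the deletion, check the template, the reference and any primer spanning that site.
3. If none is correct, restore the base by site-directed mutagenesis, or reclone from wild-type genomic DNA. Use a high-fidelity polymerase with GC enhancer or about 3% DMSO, because Azotobacter DNA is GC-rich.
4. Verify the whole insert and promoter, then move the plasmid into the original mutant and keep two or three independent clones.
5. Repeat the root assay alongside wild type and mutant, both carrying empty vector. If the mutant has a phenotype in culture, check rescue there first to save a batch of seedlings.

At harvest, plate with and without antibiotic to measure plasmid retention. If a correct, retained plasmid still fails, look at expression or a polar effect on downstream genes.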